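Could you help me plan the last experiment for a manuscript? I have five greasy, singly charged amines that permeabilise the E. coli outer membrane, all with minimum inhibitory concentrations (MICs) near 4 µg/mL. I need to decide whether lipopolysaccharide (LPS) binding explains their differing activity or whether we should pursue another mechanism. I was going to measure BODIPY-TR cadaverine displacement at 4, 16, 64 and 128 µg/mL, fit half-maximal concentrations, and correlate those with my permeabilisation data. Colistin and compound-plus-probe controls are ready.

Change the doses to 0.5, 1, 2 and 4 µg/mL, or you could dismiss LPS binding because of an optical artefact. Amines like yours may free plenty of probe by a quarter of the MIC, then give shrinking signals from around twice the MIC. Three of your doses lie beyond that point. Probe probably self-quenches in mixed amine–LPS micelles, even below the amine's critical micelle concentration, and both your controls could still look normal.

1. Take one or two amines from 0.5 to 16 µg/mL with LPS to find the turn, since neither the window nor its explanation is well established.
2. Run all five under identical conditions, moving the doses down if necessary.
3. Scale the readings so that LPS plus probe is 0% and the same mixture with 60 µg/mL colistin is 100%.
4. Show any points that drop beyond replicate error, but do not fit them. Do not derive half-maximal concentrations from a peak, which need not represent saturation.
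5. Correlate permeabilisation with the response at one molar concentration on all five rising curves. Agreement would support your mechanism without proving it.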